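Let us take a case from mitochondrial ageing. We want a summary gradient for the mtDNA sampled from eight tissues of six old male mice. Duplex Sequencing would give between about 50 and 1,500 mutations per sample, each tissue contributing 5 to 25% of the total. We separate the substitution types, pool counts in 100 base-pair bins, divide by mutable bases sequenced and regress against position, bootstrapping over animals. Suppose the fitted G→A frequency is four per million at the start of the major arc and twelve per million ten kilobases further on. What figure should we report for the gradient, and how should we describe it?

We should report a slope of 0.8 G→A mutations per million mutable bases per kilobase, with its bootstrap confidence interval, and describe it as a threefold rise across ten kilobases of the major arc. The figure is the difference, twelve minus four per million, divided by the distance. We might wonder whether one tissue dominates, given the thirtyfold range in sample counts. However, none supplies more than a quarter of the mutations, too little to plausibly account for so large a rise alone, and resampling animals captures variation between mice. We can therefore present it as the pooled gradient across these eight tissues in old male mice.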